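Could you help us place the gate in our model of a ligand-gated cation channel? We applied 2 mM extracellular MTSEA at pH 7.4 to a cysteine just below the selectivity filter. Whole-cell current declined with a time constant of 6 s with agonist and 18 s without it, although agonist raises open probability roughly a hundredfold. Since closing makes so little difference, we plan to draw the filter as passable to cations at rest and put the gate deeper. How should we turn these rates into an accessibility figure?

Reporting a threefold change in accessibility could put your gate in the wrong place. Millimolar MTSEA can nearly saturate modification, apparently because bound reagent waits for a slow movement that exposes the cysteine. Your ratio might then compare two waiting times and say little about entry. You also have yet to show that the reacting species is a cation.

1. In each state, measure modification at 2 and 0.1 mM total MTSEA, at both pH 7.4 and 9.5. Dilution at fixed pH matters most, because it separates saturation from changes in chemistry. Near saturation, tenfold less active reagent may slow modification only twofold, and extra thiolate may add little speed.

2. Alternate sweeps with and without reagent to correct for rundown. Read inhibition after washout, put cysteine in the pipette to scavenge reagent crossing the membrane, and continue to a plateau.

3. From each final solution's measured pH, calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). Multiply this fraction and its complement by total concentration to get the charged and neutral concentrations.

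4. For each state and species, fit τ = τmin × (1 + K/C) by plotting τ against 1/C with a free intercept. The intercept is τmin. Slope divided by intercept is K, the concentration giving half the maximal rate.

5. Favor the species that puts every condition on one rising line. Check rank order too, since the most dilute point can dominate. If neither works, examine cysteine ionization, hydrolysis and pH-dependent gating.

6. Lower the concentration until both states' rates respond, and confirm that their ratio holds on further dilution. Then compare it with your hundredfold change in open probability.

A persistently small ratio for charged MTSEA supports cation access at rest. A ratio approaching a hundred suggests access mainly during openings. Evidence for saturation is limited, and an intercept would not prove the conformational explanation. If yours is negligible, use k = 1/(τC).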